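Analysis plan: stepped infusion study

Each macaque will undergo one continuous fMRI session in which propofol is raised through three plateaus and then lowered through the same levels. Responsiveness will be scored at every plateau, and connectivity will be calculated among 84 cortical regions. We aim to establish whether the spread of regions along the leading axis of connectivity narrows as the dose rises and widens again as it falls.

The conventional choice would be one diffusion embedding per plateau at 10% density with normalized angle. With so few regions, that can miss changes in gradient range. We therefore prespecify cosine at 10% as primary and will run both kernels at 10%, 50% and 90%. Alpha matters little and stays at 0.5. If any graph disconnects, density will rise for all scans. Range, maximum minus minimum, will be modelled against dose within each setting, with every standardized effect reported. Because support for these choices is limited, we will check that the slopes agree in direction.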